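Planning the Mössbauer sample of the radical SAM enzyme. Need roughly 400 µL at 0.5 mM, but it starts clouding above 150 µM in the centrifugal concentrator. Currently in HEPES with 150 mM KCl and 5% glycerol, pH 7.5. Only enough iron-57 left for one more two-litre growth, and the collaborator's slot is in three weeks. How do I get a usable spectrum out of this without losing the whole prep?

You probably don't need to concentrate further. With one [4Fe-4S] cluster, 150 µM protein gives 0.6 mM iron-57 at full occupancy, usually enough for a simple spectrum with longer counting. Ask your collaborator today whether 0.5 mM means iron or protein, and whether they need to see minor species.

1. Test conditions on unlabelled protein this week. Try 300 to 500 mM KCl with 10 to 20% glycerol, with and without 1 mM SAM if the experiment allows. Keep the pH a unit away from the pI.

2. Concentrate anaerobically in short, cold spins, mixing between them, because protein piles up at the membrane. A stirred cell is gentler still.

3. Grow the labelled culture by early next week, using your proven protocol. You need 60 nmol at 150 µM, or 2.4 mg of a 40 kDa protein, so aim for double. If you normally reconstitute, reserve iron-57 for that.

4. Remove loose iron by desalting, then measure iron per protein, since low occupancy weakens the signal.

5. Stop below the clouding point found in your trials, spin out any haze, and freeze anaerobically in the collaborator's cup. Save a matching EPR sample.

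If it clouds anyway, stop and keep the supernatant. Even 100 µM well-loaded protein can work with several days of counting, so ask about extra time now.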